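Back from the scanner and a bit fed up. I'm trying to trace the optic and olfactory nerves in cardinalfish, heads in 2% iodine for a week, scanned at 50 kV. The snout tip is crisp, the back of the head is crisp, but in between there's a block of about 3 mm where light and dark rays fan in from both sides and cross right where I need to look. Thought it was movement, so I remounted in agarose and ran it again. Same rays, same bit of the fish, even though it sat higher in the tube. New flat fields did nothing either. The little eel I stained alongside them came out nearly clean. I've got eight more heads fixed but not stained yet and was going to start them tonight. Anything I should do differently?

My bet is the eye lenses, which soak up iodine and get dense enough to harden the beam and cast streaks. Cardinalfish have huge ones, whereas your eel's are probably tiny. Check where the rays converge in your existing scan.

If it's the lenses, remove both before staining. Make a small slit at the edge of each cornea, cut the ligament and muscle holding the lens, and lift it out, leaving the eye cup in place and avoiding tugging the optic nerve. Try one head tonight and hold the other seven until you've scanned it. For a quicker answer, do the same to a stained head and rescan.

If the rays start behind the eyes, suspect the otoliths, and decalcify in 10% neutral EDTA for a week or two before staining.

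If the heads must stay intact, try 80 to 100 kV with 0.5 to 1 mm aluminium, longer exposures and beam hardening correction.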